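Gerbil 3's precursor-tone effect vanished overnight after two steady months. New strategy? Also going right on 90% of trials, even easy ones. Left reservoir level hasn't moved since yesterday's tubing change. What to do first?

Check the left water line first, because it has almost certainly stopped delivering since the tubing change. Going right is sensible if only that side pays, and a 90% side bias will hide any precursor effect. Pause testing until it's fixed, since further trials strengthen the habit.

1. Trigger the left valve about 20 times and watch the spout. If it clicks but stays dry, suspect trapped air first, then a kink, closed clamp, unvented reservoir or misrouted tube. Flush with a syringe until no bubbles remain, and reseat the tubing in any pinch valve. If there is no click, look for a dislodged wire. If it still won't flow, refit the old tubing type or swap valves to isolate the fault.

2. Once water flows, trigger the left response sensor by hand during a dummy session. Confirm that it registers and pays, since a bumped sensor would also leave the reservoir full.

3. Weigh 100 deliveries from each side, taking 1 mg as 1 microliter, and match them to within about 10% of your usual volume.

4. Weigh the gerbil and check his hydration today, topping up according to your protocol, as he may have earned only half his usual water. Do the same for any others run on that rig.

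5. Restart with a few free rewards on the left, then easy trials without precursors, repeating trials after errors. If he still avoids the left, give short left-only blocks or about 70% left trials, returning to 50% as soon as he evens out.

6. Bring the precursors back once easy-trial accuracy is at his usual level on both sides, probably within a few sessions.

Flag all sessions from the tubing change through recovery and exclude them as an equipment fault. I'd expect the effect to return with balanced choices. If it doesn't, check the precursor at the speaker with a microphone before considering a new strategy.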